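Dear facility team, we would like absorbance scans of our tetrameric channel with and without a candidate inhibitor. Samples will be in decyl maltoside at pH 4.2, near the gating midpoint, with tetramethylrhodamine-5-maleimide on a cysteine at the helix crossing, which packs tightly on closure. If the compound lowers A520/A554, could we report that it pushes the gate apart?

We can run those, but your reporter needs a precise fit between two partners, and you are changing how confined they are. Tighter packing can bring partners nearer while preventing them from lining up.

With this nearly linkerless dye, a shut gate can give fewer stacked dimers than an open one, probably through such confinement. That rests on a single labeling site, yet it means a compound that closes your channel could be reported as spreading it.

A lower ratio would only mark a changed state, to be calibrated against known open and closed samples. For separation, please send two batches, at 0.1 and 0.5 dye per subunit. We will measure anisotropy and lifetime in each, with and without compound. Closer dyes exchange more energy and lower the anisotropy. Provided that the sparse batch and lifetimes are unaffected, a fall in the heavy batch would support closure, and a rise would support spreading.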